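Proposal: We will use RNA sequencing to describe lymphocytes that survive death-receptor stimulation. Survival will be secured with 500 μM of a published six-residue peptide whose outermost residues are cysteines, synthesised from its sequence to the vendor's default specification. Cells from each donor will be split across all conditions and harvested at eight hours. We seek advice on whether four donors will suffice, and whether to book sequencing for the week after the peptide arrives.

Review: Donor variation would normally be my first concern, but splitting each donor across conditions handles it sensibly.

Both questions assume that a purchased tool will act like the published one, although part of its structure has been left for the vendor to decide. If that choice alters its activity, the error recurs in every replicate, and more replicates only make it more convincing.

The default here is unmodified termini, whereas a sequence in print often stands for a capped peptide. For short motifs with terminal cysteines, capping can make the difference between protecting lymphocytes and severely injuring them. The injury is not well characterised and may involve peroxide, but it is the outcome to plan for with free ends at this concentration. The supposed survivors would be dying cells, and their stress transcripts could be reported as a survival programme.

Please verify the published end groups and specify N-acetylated, C-amidated material, including any control peptide. Then schedule a pilot ahead of any booking. Titrate reduced peptide by itself over about 10 to 600 μM for eight hours, under the intended culture conditions and with matched reductant. Require around 90% viability or above, then confirm that an acceptable dose preserves both ATP and membrane integrity under challenge. Set the donor number and sequencing date once the capped peptide has passed both tests.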